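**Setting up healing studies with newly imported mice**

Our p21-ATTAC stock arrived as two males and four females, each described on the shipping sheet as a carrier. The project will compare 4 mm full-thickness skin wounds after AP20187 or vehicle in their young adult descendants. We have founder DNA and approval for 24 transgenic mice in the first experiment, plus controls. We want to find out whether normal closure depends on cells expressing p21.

1. **Retype the founders before pairing them.** Use primers that distinguish the occupied insertion site from the empty site. The word "carrier" covers both one and two copies, and ordinary transgene PCR cannot tell them apart.

2. **Produce homozygotes for drug and vehicle alike.** Using any available carrier is quicker, but heterozygotes can heal normally after a dose that delays homozygotes. Inadequate caspase expression is the likely, though unproven, reason. Calculate pups required as animals needed divided by the homozygous fraction. That fraction is one quarter with two heterozygous parents, half if one is homozygous instead, and one if both are. Our 24 mice therefore take about 96, 48 or 24 pups. Outcrossing to wild type produces no homozygotes.

3. **Administer AP20187 once, at 2 mg/kg, just ahead of surgery.** Skin needs no new transcription to make p21, which can appear within about 90 minutes. Include drug-treated wild types for specificity. To examine timing, dose another cohort on day 3, when positive cells are numerous but removal is unlikely to slow closure.

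4. **Judge healing chiefly on days 1–3.** A late endpoint can miss the delay. Normalize daily photographs to day 0 area and measure the regrowing epidermal tongue histologically.

5. **Count p21-stained cells the day after wounding.** Use an antibody, because the message is present before injury. Score the two skin layers independently so that spared keratinocytes do not conceal dermal depletion, and limit claims to the cells removed.

6. **Corroborate by inhibiting p21.** Giving UC2288 at 10 mg/kg on days 0–2 or days 3–5 tests the early requirement by another route.

7. **Validate locally.** This advice rests on one line, and other groups report varying results. Compare depletion in spare heterozygotes and homozygotes under an identical regimen before accepting a heterozygote null or changing the schedule. Recheck the window for old skin, chronic wounds or p16-positive cells.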